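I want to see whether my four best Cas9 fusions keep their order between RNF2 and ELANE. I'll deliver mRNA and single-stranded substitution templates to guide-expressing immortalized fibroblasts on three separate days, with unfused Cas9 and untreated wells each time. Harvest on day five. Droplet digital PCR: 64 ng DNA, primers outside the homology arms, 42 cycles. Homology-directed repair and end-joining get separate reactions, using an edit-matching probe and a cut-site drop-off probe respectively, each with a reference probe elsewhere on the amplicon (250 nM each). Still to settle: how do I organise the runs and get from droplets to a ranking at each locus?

Let's start with what a droplet contains. Our 64 ng is roughly 19,000 haploid genomes, or nearly one copy per droplet in a standard 20 μL reaction. An end-joined allele will often share a droplet with a wild-type allele and look double-positive. Raw cluster ratios would mislead, but Poisson correction handles this loading comfortably.

Next, could a correct substitution also displace the drop-off probe? If it lies under that probe, it probably will, so we check each locus with a synthetic edited fragment. Where it does, we subtract the homology-directed repair (HDR) fraction from the drop-off fraction to get end-joining.

Could leftover template masquerade as HDR? It lacks both primer sites, so it cannot amplify exponentially, and after five days it is unlikely to compete appreciably with 250 nM probe.

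So we can go ahead. We treat each delivery day as a block containing all four fusions, unfused Cas9 and untreated cells at both loci. For each day and locus, we keep both assays on one plate with no-template and positive controls, and set common gates from the controls. Total copies per droplet are −ln(reference-negative droplets/all droplets). HDR copies are −ln(edit-probe-negative droplets/all droplets). Drop-off copies are ln[(empty + reference-only droplets)/empty droplets], which allows for the hidden alleles. We divide each by its own reaction's total, subtract untreated background and make any HDR subtraction. Then we divide each fusion's HDR fraction by that day's unfused Cas9 value and rank by the geometric mean over three days, separately for RNF2 and ELANE. Alongside, we show absolute HDR, end-joining and their ratio. We call an order reversed only when the swap recurs across days and exceeds the scatter, and otherwise leave close pairs unresolved.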